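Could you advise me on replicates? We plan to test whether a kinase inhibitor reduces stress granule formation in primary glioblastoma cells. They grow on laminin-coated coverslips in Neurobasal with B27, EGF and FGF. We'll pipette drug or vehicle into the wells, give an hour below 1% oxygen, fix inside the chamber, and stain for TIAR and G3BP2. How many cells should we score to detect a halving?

The usual fear is that granules will dissolve when air returns, but fixing inside the chamber takes care of that.

Before choosing a number, though, notice that your cells will meet the stress in a mixture designed to keep them thriving. An ingredient included for growth can also hold back a stress response, and since it is in every well, no comparison between wells exposes it.

Neurobasal has such an ingredient: about 0.23 mM sodium pyruvate. In glioblastoma cells, pyruvate can prevent hypoxic granules from forming, possibly by acting as an antioxidant, although that is unproven. Your vehicle wells could therefore be nearly blank. With nothing to halve, an effective inhibitor would look useless however many cells you scored.

So take the pyruvate out first. About an hour before hypoxia, rinse and switch to serum-free, high-glucose DMEM with glutamine and no sodium pyruvate, adding drug or vehicle at that point. Treat the normoxic controls identically. Remove half the medium just before lowering the oxygen. One hour can then produce granules in most cells, but get your own baseline from a pilot of growth medium, pyruvate-free medium, and the latter with 1 mM pyruvate restored, each with and without hypoxia. Once the vehicle wells respond clearly, start with triplicates of at least 100 cells per condition across about ten fields, and let the spread between replicates tell you whether you need more.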